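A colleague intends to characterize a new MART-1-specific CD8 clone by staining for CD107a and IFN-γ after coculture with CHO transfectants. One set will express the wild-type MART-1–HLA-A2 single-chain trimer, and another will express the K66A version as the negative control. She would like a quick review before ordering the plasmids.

Make V152E the first candidate, and test it before calling it a control. K66A can remain an agonist, as it does for a hepatitis B-specific line. V152E silences that line and one unrelated receptor, although its effect on this clone is unknown. She should put it in the MART-1 trimer, match surface HLA-A2 staining to wild type, and run both beside untransfected cells. If wild type activates and the mutant stays at background, she should confirm that in stable clones and use it. If the mutant activates, she should screen other helix substitutions.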